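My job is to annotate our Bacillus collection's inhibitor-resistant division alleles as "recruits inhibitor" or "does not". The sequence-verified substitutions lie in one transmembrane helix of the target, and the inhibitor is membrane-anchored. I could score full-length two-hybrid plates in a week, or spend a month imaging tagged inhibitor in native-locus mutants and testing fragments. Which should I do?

Mixed-up stocks are the standard hazard in a collection, but these alleles are sequence-verified.

The quick route would have me label one event by watching another. A proxy using entire proteins can stay positive when their association at the working site has gone. I can't correct for that, because its cause isn't known.

Here the proxy is colony colour and the event is septal recruitment. Helix substitutions in this target can wipe out recruitment without visibly changing the full-length signal. My false entries would read "recruits inhibitor", inviting later users to assume hyperactivation or tolerance.

I'll take the month. In each native-locus mutant I'll count how many independently marked rings contain inhibitor, checking that the fusion is whole and similarly abundant. Intact rings with diffuse inhibitor will earn "does not". I'll support those entries by repeating the two-hybrid with only the inhibitor's transmembrane segment, which is enough for localization, keeping full-length inhibitor on the same plates.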